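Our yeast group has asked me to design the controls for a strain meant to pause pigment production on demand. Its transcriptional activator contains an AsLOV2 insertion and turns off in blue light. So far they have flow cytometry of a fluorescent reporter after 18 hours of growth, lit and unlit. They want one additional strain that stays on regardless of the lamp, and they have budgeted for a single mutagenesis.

With only one mutation available, I will make Q513L, in full-length phototropin numbering. My reflex would have been C450V, but a domain lacking that cysteine may still signal, possibly through flavin photoreduction. Over a night of reporter accumulation, a switch with a range above a hundredfold can keep about twentyfold. C450A blocks the same step, so I cannot assume it is safer. Q513L instead targets the glutamine that passes flavin changes to the Jα helix.

I will grow the mutant, the parent and the activator without AsLOV2 for the full 18 hours, both in darkness and at our working intensity. Plain yeast will supply the background for (dark − background)/(light − background). I need a ratio near one together with output like the unlit parent's, since a dead activator would be flat too.

The support for this choice is narrow and comes from mammalian cells, and other labs' findings are mixed. These cultures will tell me whether it holds in yeast before I hand the strain over.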